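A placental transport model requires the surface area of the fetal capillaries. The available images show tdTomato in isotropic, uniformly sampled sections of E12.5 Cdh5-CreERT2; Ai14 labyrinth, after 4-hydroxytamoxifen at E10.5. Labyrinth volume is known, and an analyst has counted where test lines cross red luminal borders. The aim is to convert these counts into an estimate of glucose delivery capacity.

Recombination marks fetal endothelium, skips MCT4-positive syncytiotrophoblast II, and marks MCT1-positive syncytiotrophoblast I and sinusoidal giant cells beside maternal blood. Red crossings therefore total pF + qM, where F and M count fetal and maternal borders, and p and q are their labeled fractions.

Because q is positive but not established, red counts cannot yield F. Recount using CD34-lined lumens, checking sidedness with MCT1 and MCT4 on adjacent confocal sections. The surface to enter in the model is then 2FV/L, where V is labyrinth volume and L is total test-line length within the labyrinth.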